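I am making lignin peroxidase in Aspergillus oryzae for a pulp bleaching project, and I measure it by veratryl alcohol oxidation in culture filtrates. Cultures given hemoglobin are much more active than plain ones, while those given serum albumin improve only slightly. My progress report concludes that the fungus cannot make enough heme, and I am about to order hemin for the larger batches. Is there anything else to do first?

Hold the order until you have tried other proteins. For manganese peroxidase in Aspergillus niger, soy or milk can replace hemoglobin even when albumin does little and hemin does nothing. Albumin alone therefore cannot establish a heme shortage. The evidence is mixed and your system differs, so test it directly.

Grow cultures with autoclaved soy protein (5 g/L), autoclaved skim milk (7.5 g/L), filtered hemoglobin at equal protein, or nothing, and follow them for four days. If soy or milk performs like hemoglobin, revise your conclusion. Buy bulk hemin only if a fresh solution improves plain or protein-supplemented cultures.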